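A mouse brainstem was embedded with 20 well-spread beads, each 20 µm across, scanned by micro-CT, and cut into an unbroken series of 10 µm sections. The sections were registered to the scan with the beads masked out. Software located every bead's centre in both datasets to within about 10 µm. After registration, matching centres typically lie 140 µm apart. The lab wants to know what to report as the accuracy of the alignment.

Start from how each distance comes about. Let a be a target in the scan, s its true position in the sections, and h its recorded position. Let G be the true section-to-scan mapping and T the estimated one. Adding and subtracting terms gives

T(h) − a = [T(h) − T(s)] + [T(s) − G(s)] + [G(s) − a].

The first term comes from locating the target in the sections. The second is registration error. The third reflects section spacing and uncertainty in the scan coordinate.

When a person picks anatomical landmarks by eye, the first term can be several times the second. Separating them then calls for a simulated stack with known transforms, processed by both person and algorithm.

Here the targets are independent fiducials, hidden from the registration and located to about 10 µm. The first and third terms are therefore small beside 140 µm, leaving

|T(h) − a| ≈ |T(s) − G(s)|.

Ordinary target registration error is the right measure. Calculate |T(h) − a| in micrometres for every bead, and report the median, range and localisation precision.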